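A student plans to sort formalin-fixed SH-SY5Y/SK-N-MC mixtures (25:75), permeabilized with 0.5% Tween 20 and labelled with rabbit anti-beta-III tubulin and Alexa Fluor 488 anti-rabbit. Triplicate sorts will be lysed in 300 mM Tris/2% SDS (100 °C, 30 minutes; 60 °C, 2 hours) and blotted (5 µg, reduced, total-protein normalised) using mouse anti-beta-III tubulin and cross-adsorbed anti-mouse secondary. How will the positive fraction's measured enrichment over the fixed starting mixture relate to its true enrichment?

Let's follow the sorting antibodies into the tube. They remain on the positive cells, and the rabbit heavy chain will run near 50 kDa, beside tubulin. Could it add signal? Our blot uses a mouse primary and a cross-adsorbed anti-mouse secondary, so, provided the adsorption covers rabbit, recognition should be negligible beside an abundant tubulin band. Any surviving Alexa Fluor 488 won't register in chemiluminescent or near-infrared detection. Could the antibodies mask the epitope? They were added after fixation, so they aren't crosslinked to it, and boiling in SDS followed by reduction and electrophoresis removes them. Their mass is also probably well under a percent of cellular protein, too little to upset normalisation.

Next we have formalin, which can reduce extraction and modify epitopes. Our reference is fixed too, and both samples receive the same hot Tris/SDS reversal. Since the tubulin in both comes mainly from the same SH-SY5Y cells, its fractional recovery should be similar and largely cancel in the ratio.

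Finally, Tween and the washes could remove soluble protein, or leave blocking protein behind, changing what 5 µg represents. A substantial fraction of the protein would have to change to distort the answer much. Crosslinking retains most cellular protein through mild permeabilization, and washing removes most carrier, so we expect a small effect. Taking the starting aliquot just before sorting matches these steps as well.

We should therefore expect measured enrichment to track true enrichment reasonably closely, within ordinary blot precision and with bands in the linear range. For a nearly pure positive fraction from a 25:75 mixture, that means roughly fourfold, assuming similar protein per cell and little beta-III tubulin in SK-N-MC. A secondary-only blot can confirm the absence of carryover signal, but the design should work as planned.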